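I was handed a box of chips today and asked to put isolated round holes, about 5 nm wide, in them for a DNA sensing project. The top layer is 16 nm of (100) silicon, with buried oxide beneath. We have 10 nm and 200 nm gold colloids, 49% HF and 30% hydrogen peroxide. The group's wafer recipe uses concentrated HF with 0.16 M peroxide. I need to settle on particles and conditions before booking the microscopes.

I should cut the peroxide to about 20 mM and keep the HF concentrated. The wafer recipe looks fine by the bulk rule, since [HF]/([HF] + [H2O2]) is far above 0.7. But my silicon ends after 16 nm. With oxide below and plenty of oxidant around, large gold particles are likely to etch sideways, leaving slits under 10 nm wide and possibly micrometers long. Self-limitation would only keep them narrow.

Next I choose the gold. The 10 nm particles give a diameter-to-thickness ratio near 0.6, below the 0.8 threshold, so they would sink through and leave holes around 11 nm. The 200 nm particles are well above a ratio of 1.1, so at low peroxide they should detach and leave 4–5 nm pores.

My order of work is as follows.

1. I will deposit the 200 nm gold sparsely on a spare chip and count it in dark field.
2. I will cover any exposed oxide on the back.
3. I will freshly combine 160 volumes of water, 320 of HF stock and one of peroxide stock, giving about 19 M HF. Even a small splash can kill, so I need the hood, full HF protection, calcium gluconate and a trained colleague nearby.
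4. I will etch under a 10–20 µL drop for about 60 seconds, then rinse and dry.
5. I will scan several micrometers at a time by SEM before zooming in. If there are slits, I will repeat with half the peroxide and the same HF.
6. I will count circular undercuts, usually 200–300 nm wide, by differential interference contrast, then size the pores by TEM. An occasional surface track is acceptable if the undercut is circular.

The peroxide guidance is only qualitative and comes from slightly thicker silicon at one HF strength. My doping may differ too, so the spare chip must pass before I commit the box.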